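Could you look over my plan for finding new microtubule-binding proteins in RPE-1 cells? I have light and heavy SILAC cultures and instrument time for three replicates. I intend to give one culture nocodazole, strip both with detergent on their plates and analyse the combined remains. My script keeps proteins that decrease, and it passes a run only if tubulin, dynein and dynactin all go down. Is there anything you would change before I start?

Change the pass criterion, because it could reject your good runs. Expect tubulin to drop while dynein, dynactin, BICD2 and LIS1 go up. Your samples will contain nuclei, and nocodazole sends dynein to the nuclear envelope, where it survives detergent. Every ratio therefore reflects what a protein gained on other structures as well as what it lost from microtubules.

Start by staining tubulin after an hour in 6 µM nocodazole, and adjust the dose until only a few stable microtubules remain. Run a vehicle control and add a taxol arm at 6 µM for 30 minutes.

Make your extraction buffer with 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA and 30% glycerol, plus NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol at 0.1% each. Apply it for five minutes at 4°C, then take up the remains in 8 M urea. Pass a preparation if tubulin and either EML4 or MAP4 decrease. Keep dynein out of your loading controls too.

Combine the labelled residues equally and compute normalised log2(drug/vehicle) ratios across replicates. Sort from the most depleted protein, test sliding windows of ten for enrichment in microtubule annotations, and draw your threshold where ten successive windows show none. A modest taxol gain is supportive but optional, since taxol displaces MAP4 and EB3.

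Have the script save the increases as well. They suggest relocation, especially when a complex rises together. Don't label those or the unchanged proteins as non-binders, since gains can hide losses and weak interactions may not survive washing.

Finally, image candidates with and without nocodazole in both whole and extracted cells. For anything that rose, inspect the nuclear rim first. The fractionation pattern is known from one human line, and the partners' relocation is partly inferred, so measure the effect in your RPE-1 cultures. Keep their confluence consistent, because cell-cycle stage may matter.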